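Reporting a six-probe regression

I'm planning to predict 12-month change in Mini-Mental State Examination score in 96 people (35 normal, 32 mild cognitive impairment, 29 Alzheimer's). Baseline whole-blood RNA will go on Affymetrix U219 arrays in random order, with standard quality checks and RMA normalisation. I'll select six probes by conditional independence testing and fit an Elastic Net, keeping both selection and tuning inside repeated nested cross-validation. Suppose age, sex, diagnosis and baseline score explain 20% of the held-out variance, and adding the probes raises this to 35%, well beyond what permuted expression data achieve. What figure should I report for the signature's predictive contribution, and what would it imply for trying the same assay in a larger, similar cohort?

Let's first see how much variance there is to predict. Roughly, we expect annual losses near zero in normal participants, one point in mild impairment and three in Alzheimer's, against about two points of retest noise. If the change has a standard deviation near three, noise takes four of nine variance units, leaving about 55% explainable. The 30-point ceiling hides some early decline, but 35% fits within that limit.

Could the probes be tracking cell proportions? Neutrophils span roughly 40–70% of leukocytes, enough to shift lineage transcripts nearly twofold and rival regulation within cells. That would alter the biological explanation, but a cell mixture that predicts decline is still predictive, and a similar cohort's whole blood would carry the same information. Since selection and tuning stay inside the folds, neither inflates our gain.

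So we report 15 percentage points of additional held-out variance explained, from 20% to 35%, or about 19% of what the clinical model left unexplained. We include the permutation result and an interval, which will be wide with 96 people. This justifies testing a locked six-probe model in a larger, similar cohort with the same blood handling and assay, where we'd expect a real gain, though not necessarily exactly 15 points.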